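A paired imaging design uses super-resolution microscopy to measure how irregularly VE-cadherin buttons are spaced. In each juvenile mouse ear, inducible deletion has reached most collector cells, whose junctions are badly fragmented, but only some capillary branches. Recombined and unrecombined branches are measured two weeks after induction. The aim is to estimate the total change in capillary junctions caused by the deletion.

Each measurement arises from a normal value N, any local deletion effect L, and any effect D of draining into damaged collectors. Assuming these add and both branch types share D, recombined branches give N + L + D and spared branches give N + D. Paired subtraction leaves L, which can be zero even when both are disordered.

Therefore, obtain N from tamoxifen-treated control littermates, using per-mouse means. Spared minus control estimates D, whose size is not established. Recombined minus control gives the total, L + D, which alone cannot demonstrate cell autonomy.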